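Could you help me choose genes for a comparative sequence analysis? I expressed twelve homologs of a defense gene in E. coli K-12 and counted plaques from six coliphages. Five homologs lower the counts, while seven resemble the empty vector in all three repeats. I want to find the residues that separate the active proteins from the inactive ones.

Check the "inactive" labels first. A gene can cut phage yield while every plaque still forms, however often you plate.

For all pairs, infect equally dense, growing defense and vector cultures at 0.001 to 0.01 phage per cell. Sample after about three hours, with the control amplified at least hundredfold and still rising. Remove cells and titer on a defense-free strain. Average log10(control titer / defense titer) over three biological replicates, then regroup the homologs phage by phage using both assays. Evidence favoring liquid comes from one defense family, so your labels may hold.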